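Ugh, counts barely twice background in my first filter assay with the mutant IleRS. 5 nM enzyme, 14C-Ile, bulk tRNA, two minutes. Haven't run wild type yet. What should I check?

My best bet is that you're making too little product to see, even if the mutant is fine. Only a few percent of bulk tRNA accepts isoleucine, and undiluted 14C-Ile gives only about 700 dpm per pmol. A spot containing 1 µg of tRNA therefore tops out at several hundred counts, and far fewer with cold isoleucine added.

Run wild type and mutant side by side at 5 and 200 nM, sampling at 2, 10 and 30 minutes, with a no-tRNA blank. Try 2 to 4 mg/mL tRNA, 20 µM 14C-Ile, 2 mM ATP and 10 mM magnesium chloride at pH 7.5 and 37 °C.

- If both plateau low, chargeable tRNA is probably limiting. Add more, or switch to overexpressed isoleucine tRNA.
- If only the mutant is slow, it is impaired or partly inactive. Use more, and titrate active sites before comparing rates.
- If neither works, try fresh, neutralised ATP and another tRNA batch.
- If the blank is high, free isoleucine is sticking. Presoak filters in 5% TCA with unlabelled isoleucine, wash three times in cold TCA, rinse in ethanol and dry fully.

Also count an unwashed spot of reaction mix, so you can convert counts to picomoles and compare with the expected yield.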